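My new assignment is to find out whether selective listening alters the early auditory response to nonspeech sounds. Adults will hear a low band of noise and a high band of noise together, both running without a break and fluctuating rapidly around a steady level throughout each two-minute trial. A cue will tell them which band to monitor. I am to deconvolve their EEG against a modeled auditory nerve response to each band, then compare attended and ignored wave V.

The essential step is to present each noise token once attended and once ignored, with the order counterbalanced. Different sounds can give different responses regardless of attention, so I want identical acoustics on both sides of my comparison.

Does anything need blanking before I deconvolve? With competing talkers it would. Pauses of even half a second evoke attention-dependent cortical responses, and deconvolution spreads those into a slow offset that crosses zero lag and can look like a brainstem effect. That is why one zeroes the EEG during either talker's long silences. My bands never stop during a trial, though. There are no pause responses to spread, and blanking would only throw away good data.

For each condition I'll calculate IFFT[Σ b·conj(X)·Y / mean(|X|²)] over trials, where X is the regressor spectrum, Y is the EEG spectrum and b is inverse EEG variance, normalized to sum to one. After correcting for the model's latency and making my routine check of the negative-lag baselines, I'll compare wave V. I am going ahead with the unmasked EEG.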